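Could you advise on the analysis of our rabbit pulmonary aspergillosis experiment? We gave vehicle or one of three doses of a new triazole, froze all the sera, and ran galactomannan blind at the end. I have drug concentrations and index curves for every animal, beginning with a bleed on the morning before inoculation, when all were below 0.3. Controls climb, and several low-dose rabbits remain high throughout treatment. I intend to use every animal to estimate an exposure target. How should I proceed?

Every rabbit was below 0.3 before inoculation, and that makes your curves interpretable. Some rabbits carry persistently high galactomannan without infection. They mimic treatment failures, and a deferred assay reveals them too late for replacement. Yours all started under the usual 0.5 threshold, so keep them all, as you intended. The high values at the low dose developed after inoculation and belong in the response data.

Fit a linked pharmacokinetic-pharmacodynamic model to obtain each rabbit's exposure, final index, and area under the index curve. For each of those two responses, fit E = E0 − Emax × X^H/(X50^H + X^H). Here E0 is the untreated response, Emax the maximal reduction, X exposure, X50 the exposure giving half that reduction, and H the slope. Your low-dose animals help locate X50.

Take the exposure measure from dose fractionation, since different doses on one schedule cannot separate the candidates well. Then benchmark your target against the effect a licensed drug achieves in this model at human exposures.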